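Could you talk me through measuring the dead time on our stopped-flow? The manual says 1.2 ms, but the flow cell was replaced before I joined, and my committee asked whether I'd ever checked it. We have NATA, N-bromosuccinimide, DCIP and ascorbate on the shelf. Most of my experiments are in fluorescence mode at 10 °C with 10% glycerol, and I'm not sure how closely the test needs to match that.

Use NATA and N-bromosuccinimide (NBS), since that tests the instrument in fluorescence mode. Run it at 10 °C with 10% glycerol in both syringes and your usual drive pressure and shot volume, because viscosity can affect flow and mixing. Use phosphate buffer near pH 7, leaving out DTT, Tris and HEPES, which can consume NBS.

Put about 10 µM NATA in one syringe, excite at 280 nm and collect through a 320 nm long-pass filter. Set the electronic filtering to its minimum and allow ten minutes for temperature equilibration. First shoot NATA against buffer to get the unreacted fluorescence level, then leave the detector voltage alone.

Next, shoot against about five NBS concentrations, starting with 0.2 to 2 mM in the syringe and adjusting to give rates of roughly 100 to 800 per second. Make the NBS fresh in water, protect it from light, and dilute it into the glycerol buffer just before each run. Discard the priming shots and average at least five traces per concentration.

Fit each decay to a single exponential, omitting the flow plateau and the rounded region just after it. Extrapolate the fits backwards, and they should meet at the unreacted NATA level, which marks the true start of the reaction. The interval from there to the first point that follows the fit is your practical dead time. As a cross-check, plot the natural log of the amplitude remaining when flow stops against the observed rate. The slope is minus the dead time. Don't assume the software's zero is the stop, as triggering often comes earlier.

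A result of 1 to 2 ms would be unsurprising. If it's much longer, check for bubbles and low drive pressure, and find out whether the replacement cell is larger. If the fits don't meet, remake the NBS and repeat without glycerol to look for mixing or reagent problems. Keep DCIP and ascorbate for checking absorbance mode.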